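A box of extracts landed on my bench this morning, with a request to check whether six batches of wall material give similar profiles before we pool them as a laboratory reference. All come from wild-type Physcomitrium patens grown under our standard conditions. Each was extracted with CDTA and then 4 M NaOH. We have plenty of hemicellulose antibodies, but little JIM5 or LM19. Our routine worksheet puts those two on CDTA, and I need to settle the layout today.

I will put JIM5 and LM19 on the CDTA extracts, as the worksheet says. I would reverse that priority for a spikemoss, where pectin epitopes come out mainly in NaOH and JIM5 can still find homogalacturonan despite the alkali. An untested species or tissue would call for a pilot on both extracts. But Physcomitrium is the model moss, whose pectin is released more readily by CDTA. Spikemosses are vascular plants of a different lineage, and their behavior gives me no reason to change this job.

My order of work is as follows.

1. I will print dilution series representing equal starting wall mass, with replicate spots, so that loading differences cannot pass for batch differences.

2. I will probe all six CDTA extracts with JIM5 and LM19 in the same run. Together they cover partly esterified and unesterified homogalacturonan. A pectin standard and a control without primary antibody will show whether detection is working.

3. I will run the xylan, xyloglucan and mannan antibodies on both extracts. I expect their signals to peak in alkali, but those stocks are plentiful and I have no need to cut combinations.

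4. I will subtract background and compare unsaturated spots across batches, one antibody at a time. These readings are semi-quantitative, so I will not convert them to polymer masses.

5. If a signal looks odd, I will pretreat spare arrays with rising doses of the appropriate polymer-specific enzyme, beside buffer controls. A real signal should fall.

6. I will pool the batches that agree within our normal replicate variation, and label the pectin readings as CDTA-extractable epitopes. A claim about total pectin would need sugar measurements on the walls, extracts and residue, but this request only concerns matching profiles.

The usual layout can go to the printer today.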